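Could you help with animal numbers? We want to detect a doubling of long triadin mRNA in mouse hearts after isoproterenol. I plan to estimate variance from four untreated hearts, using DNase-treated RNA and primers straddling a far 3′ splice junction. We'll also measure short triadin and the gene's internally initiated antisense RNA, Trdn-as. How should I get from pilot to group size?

Genomic DNA is the usual worry, but your digestion and junction primers cover it. My concern is that a single feature defines what you count, and unrecognised bearers of it swell the number. The neutrophil marker Ly6G, for instance, also appears on many eosinophils in allergic lungs, so it no longer identifies one cell type there.

In heart, the Trdn-as promoter also drives a sense RNA that splices an unannotated first exon onto your target exons. Your pilot might mostly describe that RNA, and a true doubling would appear smaller, leaving you underpowered.

Move the forward primer upstream of that promoter first, amplifying from shared sequence around exon 8 across the splice into skeletal-specific exons 9–10. Run the pilot with that pair, confirm that the baseline is quantifiable, and calculate group size from the spread of those normalised Cq values.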